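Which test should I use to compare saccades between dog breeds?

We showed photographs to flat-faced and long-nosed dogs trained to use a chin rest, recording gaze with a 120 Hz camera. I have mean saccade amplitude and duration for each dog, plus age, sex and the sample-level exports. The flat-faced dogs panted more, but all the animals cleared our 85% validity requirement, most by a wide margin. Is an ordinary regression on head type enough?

Best answer: Run that regression, but pair it with one that accounts for missing samples. Panting can make the camera lose the pupil, and when a saccade covers only a handful of frames, a short dropout can cut it off or erase it. Long saccades get hit most often. Even losses below 1% can matter if they bunch around eye movements.

Work out the percentage of invalid samples for each dog during the viewing periods you analyzed. Compare head types with a rank-sum test, and plot both outcomes against that percentage. Then fit these models:

`outcome ~ head_type + age + sex`

`outcome ~ head_type + age + sex + percent_invalid`

Enter loss as a continuous number. Give both head-type coefficients and the loss slope, each with its confidence interval.

You might object that panting comes with being flat-faced. It does, but if it shortens saccades by interrupting the camera, that tells you nothing about how dogs move their eyes.

Claim a robust difference only if it holds in the second model. Otherwise, breed and tracking quality remain entangled. If the two types don't overlap in loss, regression cannot untangle them.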